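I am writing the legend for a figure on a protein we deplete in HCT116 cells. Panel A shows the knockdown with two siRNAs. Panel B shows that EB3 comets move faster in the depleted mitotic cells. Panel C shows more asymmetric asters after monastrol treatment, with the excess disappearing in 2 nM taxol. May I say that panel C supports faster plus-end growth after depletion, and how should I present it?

Monoasters form when monastrol inhibits Eg5 and the centrosomes fail to separate, leaving microtubules radiating from a single pole. Disturbed dynamics can make that array uneven, and a little taxol can restore its shape. Because this can follow the loss of either a promoter or an inhibitor of assembly, trouble arises when aster shape is the only evidence for direction.

Your panel B measures plus-end speed directly in mitotic cells, so the usual reading is justified and you can go ahead.

Lead with the comet speeds. Then plot asymmetric monoasters as a fraction of all monoasters scored, for the control and each siRNA, with and without taxol. Show the independent experiments as separate points, and give the drug doses and scoring criterion. The legend could read, "Depletion increases mitotic plus-end growth speed and, consistent with this, causes taxol-sensitive monoaster asymmetry."

Labs differ on how closely shape follows speed, so check in your existing data that each siRNA shifts both readouts. You need no further experiments for that sentence.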